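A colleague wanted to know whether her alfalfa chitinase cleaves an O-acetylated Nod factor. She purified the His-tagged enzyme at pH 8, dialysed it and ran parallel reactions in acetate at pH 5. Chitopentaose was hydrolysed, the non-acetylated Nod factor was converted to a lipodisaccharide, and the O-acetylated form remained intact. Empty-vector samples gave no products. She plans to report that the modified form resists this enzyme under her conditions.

Her reading is sound. A negative from this routine is doubtful when chitin oligomers provide the only proof of activity, because preparation and assay conditions can hide Nod factor cleavage. That would call for pH 7.5 extraction, immediate glycerol and neutralisation, and a fresh assay at pH 7. Here, however, the same batch cleaved a closely related Nod factor in the same buffer, so that activity plainly survived. She should keep her protocol and report the substrate preference as planned, stating her conditions and detection limit.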